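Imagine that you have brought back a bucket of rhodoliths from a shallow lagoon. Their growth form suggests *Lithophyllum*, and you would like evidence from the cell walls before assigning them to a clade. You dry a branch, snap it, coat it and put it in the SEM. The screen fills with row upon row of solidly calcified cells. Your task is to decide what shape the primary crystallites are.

Your most important decision is where to zoom in. Those inviting rows are perithallus, where primary crystallites often appear as ragged rhomboids or irregular granules. Score them, and you may call a plate-bearing alga granular. Dissolution and recrystallization might be responsible, but that is unproven. For regular plates, you want the hypothallus, however old it seems.

Begin with a vertical fracture at low magnification. If you have the full thickness of a crust, follow it down to the cells that grew on the substrate. That is the primary hypothallus.

Your snapped branch may well lack that layer. In that case, hunt for a buried conceptacle, an old reproductive chamber. Prostrate cells growing over its roof, near the pore canal, form a secondary hypothallus, which also serves.

Now raise the magnification where two hypothallial filaments meet. Avoid cross walls within a filament, which have little or no primary calcification. Moving outward from the lumen, pass over the granular lining and the radial secondary rods. You score the outermost layer, whose crystallites lie parallel to the membrane.

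Expect thin, tightly packed rhomboids about 0.3–0.4 µm across, sometimes stacked. Judge them face-on, because from the edge they resemble rods tracing the cell outline. Confirm the shape in several cells, write down the tissue, and compare specimens only within that tissue. Grains in the perithallus do not cancel your result.

If there is no hypothallus anywhere, try epithallial and meristem side walls. Should those offer only irregular grains, write "undetermined."

Rhomboidal plates plus radial secondary rods support the Lithophylloideae, although naming the species takes other characters or DNA. Remember that published schemes use epithallial and meristem walls, and hypothallial rhomboids may not be unique to this clade. This advice rests on limited observations, and results elsewhere are mixed, so test it on sequenced specimens, especially before moving to another genus.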